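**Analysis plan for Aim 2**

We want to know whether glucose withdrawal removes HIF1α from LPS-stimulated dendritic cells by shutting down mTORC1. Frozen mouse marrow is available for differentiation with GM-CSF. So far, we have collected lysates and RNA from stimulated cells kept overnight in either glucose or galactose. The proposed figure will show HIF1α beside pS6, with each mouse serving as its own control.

The stored samples cannot settle this question. Galactose restricts glycolysis, but it also ends the nitric oxide production that suppresses respiration. Energy supply is preserved, so AMPK stays quiet and mTORC1 remains active even as HIF1α is lost.

**Main comparison.** We will prepare new cultures at 10, 5, 2, 0.5 and 0 mM glucose without any substitute sugar. Conclusions about the glucose dependence of mTORC1 will come from this series.

**Handling.** Cells will receive LPS in normal medium for 8 hours, followed by a wash and 20 hours in test medium with dialysed serum. Reference wells will contain 10 mM galactose, both sugars, or glucose plus 20 nM rapamycin.

**Interpretation.** Falling pS6K and pS6 with rising pACC in viable cells will indicate mTORC1 inhibition accompanying energy stress. HIF1α loss with intact pS6K in galactose will indicate an additional glucose requirement. Phd3 mRNA will verify HIF1α activity.

**Scope.** The expected pattern has only qualitative support, so we will determine the mTORC1 threshold ourselves and make no claims about the first few hours.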